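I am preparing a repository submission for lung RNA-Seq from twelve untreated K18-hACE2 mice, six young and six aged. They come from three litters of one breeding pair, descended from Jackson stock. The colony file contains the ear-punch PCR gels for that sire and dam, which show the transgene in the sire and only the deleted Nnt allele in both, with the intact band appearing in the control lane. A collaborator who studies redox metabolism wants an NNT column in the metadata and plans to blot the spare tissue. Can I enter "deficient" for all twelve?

Both parents have been shown by PCR to be homozygous for the deletion, and that settles your question. You can enter "deficient" for all twelve.

The entry would be unsafe if it rested on the Jackson origin alone. K18-hACE2 was founded on C57BL/6J × SJL/J, and SJL/J has intact Nnt. Mice described as C57BL/6J can therefore carry a working copy, even after backcrossing, and ordinarily each one needs testing. Your sire and dam had no working copy to pass on, and the control lane shows that the assay could detect one. Testing their offspring is unnecessary.

Prepare the submission as you normally would.

1. Match each library to its animal and litter, and enter the sire and dam identifiers.
2. Fill in the new column with "deficient, homozygous Nnt deletion." Give the evidence as "inferred from PCR of both parents," and keep the gel images with the project files.
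3. Put the supplier and breeding history in their own fields. Avoid the phrase "pure C57BL/6J," since a result at one locus does not describe the rest of the genome.
4. Compare young and aged lungs with your usual expression model. Nnt genotype is identical throughout, so it needs no term and cannot differ between the age groups.
5. Tell your collaborator to expect no full-length NNT in any of the twelve. Lung from a strain with the intact gene, such as C57BL/6N, will serve as the ordinary positive control for the antibody.

You may see reads assigned to Nnt in the count table. The deleted allele is still transcribed, so those counts are consistent with your entry and are no reason to delay the submission.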